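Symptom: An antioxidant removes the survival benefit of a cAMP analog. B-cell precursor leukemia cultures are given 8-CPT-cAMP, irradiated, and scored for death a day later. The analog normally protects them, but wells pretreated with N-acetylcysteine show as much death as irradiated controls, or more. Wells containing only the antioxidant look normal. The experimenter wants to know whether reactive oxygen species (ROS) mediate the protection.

Likely cause: N-acetylcysteine and 8-CPT-cAMP are lethal together, apparently for reasons other than ROS removal. Even without radiation, expect about a third or more of the cells to die at 10 mM antioxidant, and most at 30 mM. Single-compound controls miss this.

Check: Compare vehicle, each compound, and the mixture in unirradiated cells. Clear excess death in the mixture disqualifies the scavenger, and subtracting it will not help. Repeat this check for every new agonist or cell type.

Remedy: Substitute 100 μM ascorbate, given one hour before 100 μM analog, and irradiate 45 minutes after that. Keep all four conditions with and without radiation. Verify ROS suppression with CellROX Green at two hours, and read propidium iodide at 24 hours. Simply diluting the N-acetylcysteine is an unproven fix.

Reading the repeat: If the unirradiated mixture is harmless, express killing as 1 − (irradiated viability / matched unirradiated viability). An analog that still lowers this value as much despite suppressed ROS probably does not need them. If protection weakens too, confirm with another compatible scavenger.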